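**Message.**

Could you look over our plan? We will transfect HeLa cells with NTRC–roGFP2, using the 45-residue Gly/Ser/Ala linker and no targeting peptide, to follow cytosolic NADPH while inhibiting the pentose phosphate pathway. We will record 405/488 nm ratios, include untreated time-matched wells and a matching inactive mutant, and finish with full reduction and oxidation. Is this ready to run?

**Reply.** Many would worry about roGFP2 responding to oxidants independently of NADPH, but your inactive mutant will reveal that.

I paused over the long linker, because a protein that is perfectly functional can still be held up on its way to another compartment. Something similar happens in darkened leaf cells, where a protein can miss its chloroplast membranes, probably because the proton gradient is too weak. For this sensor, 45 linker residues prevent accumulation in mitochondria and chloroplasts, so people working there shorten it to 30.

You are measuring the cytosol, though. The sensor is at its destination as soon as it leaves the ribosome, and the 45-residue version is known to express there and to respond to NADPH. Shortening would gain you nothing. Keep your construct and run the experiment as written.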